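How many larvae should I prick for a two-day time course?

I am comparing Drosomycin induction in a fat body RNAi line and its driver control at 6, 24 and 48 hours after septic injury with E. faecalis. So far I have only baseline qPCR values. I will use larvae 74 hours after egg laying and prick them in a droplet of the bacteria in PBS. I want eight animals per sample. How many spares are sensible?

Each of your expression values will come from larvae that had a hole made in a pressurized body and then lived until collection. When that hole is made in PBS, gut and fat body regularly squeeze through it, costing you animals and harming the tissue you study. A bacterial droplet should carry the same risk, and you cannot rely on practice or a finer needle. Before budgeting spares, switch to wounding under mineral oil, which keeps the organs in.

1. Stack about eight sheets of parafilm and pipette 50 µL of oil on top.
2. Rinse the larvae and briefly dip the infection group in E. faecalis at OD600 10 in PBS. This coating remains infectious under oil.
3. Move them into the pool. Put sterile injury and unwounded controls directly into separate, clean oil.
4. With the site submerged, puncture abdominal segment 7 or 8 from the side, using a tungsten needle with a roughly 1 µm tip.
5. Give every group, even the unwounded one, ten minutes in oil on ice. Chilling probably quiets contractions as the hole starts to close.
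6. Reject larvae with tissue hanging out and put the rest on fresh food.
7. At harvest, accept wounded animals only if the puncture has a melanized clot.

Run both controls for each genotype at every time, because a sterile wound also activates immune signaling. Drosomycin induction therefore cannot prove infection. Measure bacterial 16S rRNA against a host reference transcript, with uninfected larvae showing the background from gut flora.

As for spares, the case for oil comes from bench experience without measured rates, so find your own yield. In a pilot, score extrusion after chilling and survival the next day and at 48 hours. Divide eight by the usable fraction to get the minimum to prick per sample. If organs often emerge, check oil coverage first and needle depth second.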